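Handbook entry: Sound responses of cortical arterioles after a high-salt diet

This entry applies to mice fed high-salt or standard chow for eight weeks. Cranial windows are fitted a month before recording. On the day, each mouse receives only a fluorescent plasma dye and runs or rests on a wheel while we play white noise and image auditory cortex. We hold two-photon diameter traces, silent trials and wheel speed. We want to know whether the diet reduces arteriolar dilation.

The usual approach takes percentage dilation at face value, which misleads under chlorprothixene sedation. That drug can nearly abolish dilation while wide-field calcium responses look normal. Mice that cannot be awake should instead receive about 1% isoflurane alone, which delays but preserves dilation, with blunting reported above roughly 1.5%. Our mice are awake and unsedated, so the ordinary analysis stands.

1. Keep recording awake, because this best reflects normal coupling.
2. Select arterioles of similar width and depth in both diet groups, since deeper segments respond earlier.
3. Compare trials with similar wheel activity, because running also changes diameter.
4. Average trials to reduce noise, then calculate 100 × (peak diameter − baseline diameter) / baseline diameter.
5. Report resting diameter, onset and peak time, so that a slow response is distinguishable from a small one.
6. Compare diets with one value per mouse, because vessels within an animal are not independent.

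Drug effects vary between laboratories. In any preparation, verify that control dilation clearly exceeds the fluctuations in silent trials.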